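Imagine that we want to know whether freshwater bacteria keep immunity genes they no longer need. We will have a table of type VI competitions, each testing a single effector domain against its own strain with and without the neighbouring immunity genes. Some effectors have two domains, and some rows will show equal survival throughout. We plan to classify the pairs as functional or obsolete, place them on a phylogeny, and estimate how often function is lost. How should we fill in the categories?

The usual move is to call a domain dead when it spares unprotected kin, but that can turn a working pair into an evolutionary loss. An Aeromonas domain spares its kin and still intoxicates E. coli, and something similar is reported in Vibrio. We don't know how common this is, so you cannot apply a correction factor. You have to follow up those rows.

For each, establish that the domain is secreted. Express it in another species, sending wall-degrading enzymes to the periplasm and including a secretion-domain control. If you see no toxicity, check expression, and remember that this host may also be insensitive.

If you do see toxicity, redo the immunity mapping in that host, with higher induction and an attacker cleared of its other antibacterial effectors. Why clear them? They would kill the prey whatever your domain did. Find them through wild-type and secretion-deficient secretomes, keep the structural and immunity genes, and verify that killing now depends on supplying the full effector.

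Then build your tree. Code pairs showing killing and specific rescue as functional, and code the unresolved ones as unknown, never as losses.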